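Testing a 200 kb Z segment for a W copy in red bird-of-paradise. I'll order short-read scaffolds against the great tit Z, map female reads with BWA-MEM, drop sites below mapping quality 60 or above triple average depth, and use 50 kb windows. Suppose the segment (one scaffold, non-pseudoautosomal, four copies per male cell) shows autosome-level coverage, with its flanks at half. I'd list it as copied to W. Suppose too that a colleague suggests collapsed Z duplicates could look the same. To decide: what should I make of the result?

Read depth counts the copies in the sequenced bird that map to each copy in the reference. A female has two copies of each autosome and one Z, so ordinary Z sequence sits at half the autosomal depth, as the flanks do. Autosome-level coverage means that two copies are contributing to the segment, without revealing which chromosome carries the second.

The male copy number resolves this. A male is ZZ and has no W, so four copies per cell implies two per Z. Because the segment is represented by only one scaffold, those duplicates have evidently collapsed in the assembly. A female's single Z then supplies two copies, giving exactly the observed depth with no W contribution. An additional W copy similar enough to map would raise the total to three, or about 1.5 times autosomal depth.

The filters offer no protection. Mapping quality measures ambiguity within the reference, and reads from both duplicates have only one place to align, so they can score 60. The depth is far below the threefold cutoff, which even the male's expected twofold depth would pass. Ordering against the great tit Z does not separate collapsed copies, and all four 50 kb windows would share the same elevation. Apparent heterozygous sites in the female would not establish W linkage either, since differences between Z duplicates produce them too.

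The colleague's explanation is the one that fits, and the segment should be listed as a collapsed Z duplication with no coverage evidence for a W copy. Male reads run through the same pipeline should show about twice autosomal depth in the segment and autosomal depth in the flanks, leaving the normalized female-to-male ratio near 0.5 throughout. One mappable W copy would raise that ratio to about 0.75. A highly diverged W copy could escape mapping, but claiming one would require female-specific sequence.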